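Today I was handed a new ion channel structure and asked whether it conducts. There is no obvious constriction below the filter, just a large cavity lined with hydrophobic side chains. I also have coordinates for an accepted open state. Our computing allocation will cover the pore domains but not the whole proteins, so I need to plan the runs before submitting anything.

My instinct is to restrain the backbone, since I am cutting away its supports. But that would favor conduction. The cavity may dry only after the inner helices move closer and turn hydrophobic residues inward, and freeing just the side chains will not allow that. Above all, I must let the backbone go, treating both structures alike.

I will minimize, then let the cavities fill for about 50 ns under backbone restraints of 1000 kJ/mol/nm². Next I will remove all protein position restraints and run at least 200 ns without voltage. I will follow cavity water, Cα distances between opposite inner helices, lining side-chain orientations and hinge hydrogen bonds, extending until they level off.

For current, I need five to ten unrestrained replicas of roughly 1 µs at 300 mV in 1 M KCl. The field is E = V/Lz, with Lz the box height, and N net crossings in time t give I = Ne/t. If time permits, a repeat with restrained inner helices will show how much relaxation matters.

I will trust compaction only if it is modest, reproducible, absent from the control and leaves the tetramer intact. Lipids slipping between subunits could dry an open cavity or collapse a closed one. If they enter, I will add cavity dummy atoms that weakly repel only lipid tail carbons, confirm that hydration and current match unmodified replicas where lipids stayed out, and report the entry, whose physiological role is unsettled.

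My verdict will be non-conducting if water and current both fall well below the control. Even half of bulk water density could remain. I will check for similar hydration at 150 mV and 0.15 M salt.

I will describe the deposited and relaxed conformations separately. This approach rests on few channels and cannot prove a physiological closed state. It may also leave filter or bundle-crossing gating unresolved, with drying only an intermediate.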